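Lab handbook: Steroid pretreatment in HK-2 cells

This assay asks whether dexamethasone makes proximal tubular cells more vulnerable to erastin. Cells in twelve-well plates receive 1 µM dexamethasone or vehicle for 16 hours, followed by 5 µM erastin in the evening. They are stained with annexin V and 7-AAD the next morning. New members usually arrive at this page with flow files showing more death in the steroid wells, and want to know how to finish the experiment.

The morning harvest catches only the early part of a slow death process. Dexamethasone depletes glutathione but also induces ferritin through its receptor and lowers labile iron, so control death may overtake steroid death by evening.

1. Harvest parallel wells from first death until most controls have died, including 16 and 24 hours. Keep pretreatment fixed so that only erastin exposure varies.
2. For each replicate and harvest, divide the double-negative fraction with steroid plus erastin by that with vehicle plus erastin. Values below 1 mean sensitization, and values above 1 mean protection. Pooling times can cancel these out.
3. Test the treatment-by-time interaction. Claim reversal only with effects in both directions, since a closing gap also produces an interaction.
4. Measure glutathione, ferritin heavy chain, and labile iron early and late, including steroid-only wells. Ferritin alone is insufficient because it can rise during sensitization.
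5. Verify protection by LDH release and C11-BODIPY, and confirm ferroptosis by ferrostatin-1 and deferoxamine rescue.

Evidence for reversal comes from one line, so establish your own timing. The iron explanation is correlative and needs testing by ferritin knockdown.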